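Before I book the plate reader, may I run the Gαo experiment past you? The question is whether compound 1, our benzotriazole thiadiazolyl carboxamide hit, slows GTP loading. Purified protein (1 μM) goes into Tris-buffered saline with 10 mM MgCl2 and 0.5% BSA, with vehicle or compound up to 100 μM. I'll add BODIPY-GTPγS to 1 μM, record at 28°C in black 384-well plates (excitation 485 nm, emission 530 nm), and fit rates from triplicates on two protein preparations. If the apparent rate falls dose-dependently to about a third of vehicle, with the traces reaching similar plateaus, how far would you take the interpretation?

The similar plateaus catch my eye, because BODIPY reports binding through increased brightness. Quenching or absorption by the compound would shrink the signal without changing its rate constant, and lost protein would also lower the plateau. Could it obstruct just the labelled nucleotide? Loading is normally limited by slow GDP release, so it would need to hinder the much faster binding step severely while leaving the bound dye's brightness unchanged. That seems the less likely explanation.

I'd conclude that compound 1 slows nucleotide loading on purified Gαo about threefold in this assay, plausibly by slowing GDP release. Binding site, selectivity and cellular activity remain separate questions. Go ahead and book the reader.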